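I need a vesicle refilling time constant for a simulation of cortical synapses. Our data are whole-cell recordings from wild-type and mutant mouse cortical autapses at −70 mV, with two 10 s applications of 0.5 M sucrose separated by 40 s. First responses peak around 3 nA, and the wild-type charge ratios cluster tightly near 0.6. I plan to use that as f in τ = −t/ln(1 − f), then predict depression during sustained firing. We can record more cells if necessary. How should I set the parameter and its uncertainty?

Measure access resistance just before each sucrose pulse, before fitting anything. Give a 5 mV hyperpolarizing step about 100 ms ahead of each application, and divide the step by the peak capacitive current. If your files lack these steps, record more cells, because checks at the beginning and end can miss a reversible rise.

Sucrose can roughly double this resistance by the second pulse, though that figure has little replication and your own readings should decide. The extra resistance costs driving force, which your model would mistake for slow refilling. With a 3 nA first peak and an extra 8 MΩ uncompensated, a fully refilled pool would give a peak ratio near 0.74. Charge usually suffers less, but moving f from 0.6 to 0.7 moves τ from 44 s to 33 s. Tight clustering cannot exclude a consistent bias.

Then proceed as follows.

1. Set exclusion limits in advance and use series resistance compensation where stable. Tabulate both resistances and their ratio by genotype.

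2. Compute I × R for each response, with R the uncompensated resistance. Where this is an appreciable part of the driving force V, replace each current magnitude with I/(1 − I × R/V), then subtract the steady state and integrate. This assumes a linear conductance and ignores dendritic errors and resistance changes within a pulse.

3. Plot recovery against first peak times resistance increase. If it slopes downward, test whether partial block with a slowly dissociating AMPA receptor antagonist raises the ratio.

4. Record both genotypes identically, and compare their resistance changes and amplitudes. Equal rises penalize larger currents more.

5. Run the simulation with both raw and corrected ratios as a sensitivity analysis.

What you have measured is relative recovery at 40 s. Keep τ provisional until you have also established complete depletion, no lingering desensitization, and exponential recovery across several intervals.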